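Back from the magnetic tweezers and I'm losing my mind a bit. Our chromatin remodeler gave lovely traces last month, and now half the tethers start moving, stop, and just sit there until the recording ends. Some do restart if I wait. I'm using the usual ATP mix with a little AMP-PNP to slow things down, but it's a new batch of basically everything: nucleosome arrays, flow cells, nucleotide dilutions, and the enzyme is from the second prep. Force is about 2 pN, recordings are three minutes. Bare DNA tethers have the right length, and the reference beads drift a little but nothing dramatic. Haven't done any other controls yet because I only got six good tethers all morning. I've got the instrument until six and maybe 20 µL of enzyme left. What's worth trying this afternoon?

My best bet is the AMP-PNP. A motor that binds it can stall until it dissociates, which fits the restarts, and a slightly different ratio in your new dilutions could make those pauses much more frequent. Run ATP alone first, at your usual concentration (or 1 mM), with magnesium a few millimolar in excess.

Split the enzyme into four portions on ice and keep one in reserve. After the ATP-only run, flow in a freshly made ATP/AMP-PNP mix, then this morning's mix, on the same tethers if they still have activity left. Keep that order, because the analog can linger. Record for ten minutes so you can tell long pauses from permanent stops. If only this morning's mix causes stalls, discard those dilutions. If both mixes do, cut the analog five- to tenfold and suspect its stock. You could also drop it and slow the motor with less ATP.

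If ATP alone still stalls, suspect the second enzyme prep, since a less active prep leaves longer waits between bursts. Try a fresh ATP aliquot first, then two to three times more enzyme. Shorter waits at higher concentration suggest the enzyme is falling off and being replaced. Any leftover first prep would be the best comparison.

Next comes sticking in the new flow cells, which you can check without spending enzyme. During a stall, see whether the bead's sideways fluctuations collapse or its extension stops responding to a small force change. If so, reblock with about 1 mg/mL BSA for 30 minutes or use an older cell.

Stops at a reproducible extension point more toward the arrays. At the end, pull a few tethers to about 30 pN and count the roughly 25 nm unwrapping steps to check loading, since that ruins them for remodeling.

If tethers stay scarce, spend them all on ATP alone versus this morning's mix, and leave the prep comparison for a bulk ATPase assay tomorrow.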